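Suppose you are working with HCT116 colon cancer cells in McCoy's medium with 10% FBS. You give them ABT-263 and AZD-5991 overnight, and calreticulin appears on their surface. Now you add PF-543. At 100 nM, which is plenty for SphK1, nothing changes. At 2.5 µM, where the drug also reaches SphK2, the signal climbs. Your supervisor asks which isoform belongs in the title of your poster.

Who would write SphK2? Before you do, tell me what these enzymes make. They make sphingosine-1-phosphate, or S1P. And what comes in every bottle of ordinary serum? S1P does. You may have shut down SphK1 perfectly while feeding the cells its product. So you cannot name either isoform yet.

What you want, from day one, is delipidated serum. Give the cells 24 hours in complete medium, rinse them, and treat in 5% delipidated FBS, keeping a 5% ordinary FBS arm beside it. Pick a submaximal stimulus in each. Titrate PF-543 with and without that stimulus, and divide the combined signal by the stimulus-only signal, medium by medium.

Now look at 100 nM. If it works once the lipids are gone, you have evidence that blocking SphK1 is enough there. If you still need micromolar drug, with SphK1 verifiably blocked, consider SphK2 or another target.

I should warn you that S1P's role here remains unproven. Test it by putting albumin-bound S1P back at the ordinary medium's level. The nanomolar effect should shrink.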